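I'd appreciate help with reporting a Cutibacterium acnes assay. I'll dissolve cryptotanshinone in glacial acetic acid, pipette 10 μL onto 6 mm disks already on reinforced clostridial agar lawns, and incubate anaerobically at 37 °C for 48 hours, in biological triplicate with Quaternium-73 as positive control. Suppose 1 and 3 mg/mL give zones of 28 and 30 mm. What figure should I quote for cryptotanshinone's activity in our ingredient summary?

A zone records the effect of everything placed on the disk. Here each disk receives 10 or 30 µg of cryptotanshinone together with about 10 mg of acetic acid, or roughly 175 µmol. If the reported activity later proved wrong, the planned checks would have given no warning. Quaternium-73 shows that the lawn can be inhibited, and triplicates show that the result repeats, but neither separates compound from solvent.

The question is whether that much acid could clear such a large area. A 28 mm zone in agar about 4 mm deep contains roughly 2.5 mL, so the acid would average around 70 mM if confined there. Further diffusion, evaporation and the medium's modest buffering will reduce its effect, and C. acnes tolerates mild acidity. However, pipetting onto disks already on the lawn lets the acid enter the agar immediately. Tens of millimolar is enough to lower the pH to around 5 or below, where undissociated acetic acid enters cells and inhibits growth. A large solvent zone is therefore likely.

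The 2 mm increase on tripling the dose does not rescue the result. It fits a constant acid effect with ordinary scatter or a small contribution from the compound. Cryptotanshinone may well be active, but its poor water solubility limits diffusion through agar. Zone diameters are not additive, so subtracting a solvent zone would not yield its potency either.

No figure from this assay should be quoted as cryptotanshinone's activity, because 10 µL of glacial acetic acid alone would probably give a similar zone. An acid-only disk would confirm this. For the ingredient summary, dissolve the compound in DMSO and determine an anaerobic broth or agar dilution MIC, keeping DMSO at about 1% or less, with a matched vehicle control and compound-only blanks for colour and precipitation. Quote that MIC in µg/mL with the strain and conditions.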